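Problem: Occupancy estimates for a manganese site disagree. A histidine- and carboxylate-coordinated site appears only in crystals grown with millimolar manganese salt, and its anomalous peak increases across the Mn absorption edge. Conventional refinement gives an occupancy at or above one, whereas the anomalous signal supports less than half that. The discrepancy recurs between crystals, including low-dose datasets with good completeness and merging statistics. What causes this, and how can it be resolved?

The likeliest cause is a mixed site, with manganese in some molecules and a heavier metal, probably zinc, in the rest. The edge response proves some manganese is present, but conventional refinement counts all the electrons, while zinc adds little anomalous signal at that energy. Zinc binds these ligands more tightly, so traces from the salt, labware or protein can dominate even a site that appears only with manganese.

- Test for a mixture first with an emission spectrum at about 12.7 keV from a back-soaked crystal. Then, on one crystal, collect either side of the edges of manganese (6.54 keV), zinc (9.66) and any other metal seen (8.98 for copper, 8.33 for nickel) to locate each in the site, scaling peaks to ordered sulfurs.
- The anomalous estimate may be low, because f″ changes steeply near the edge. Use a measured value or collect 100 to 200 eV above it, and check that ordered sulfurs refine to full occupancy by the same method.
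- The conventional estimate may be high, because occupancy correlates with B factor. Hold the metal's B near that of its ligands and use the correct f′, although this alone rarely explains a twofold gap.

If it is mixed, model both metals at one position, with rough occupancies guided by their edge jumps and summing to at most one. To try for a pure site, regrow with high-purity manganese and Chelex-treated solutions, then recheck the same edges. Without more beamtime, ICP-MS on the salt and washed crystals is a useful fallback, though the site assignment stays provisional.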